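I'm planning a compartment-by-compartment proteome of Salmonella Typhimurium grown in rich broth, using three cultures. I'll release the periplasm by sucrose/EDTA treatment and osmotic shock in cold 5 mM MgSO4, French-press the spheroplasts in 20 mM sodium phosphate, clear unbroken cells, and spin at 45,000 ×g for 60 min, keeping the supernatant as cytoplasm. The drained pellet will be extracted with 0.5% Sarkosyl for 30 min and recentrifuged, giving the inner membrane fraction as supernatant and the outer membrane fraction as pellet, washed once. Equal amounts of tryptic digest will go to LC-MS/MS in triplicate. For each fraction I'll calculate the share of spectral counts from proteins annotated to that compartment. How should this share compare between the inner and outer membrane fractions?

The share depends on where contaminants end up as well as on how selectively Sarkosyl dissolves the inner membrane. After French pressing, 45,000 ×g for an hour collects membrane vesicles, but also a substantial portion of the ribosomes and large enzyme complexes, together with trapped cytoplasm. Cells grown in rich broth contain abundant ribosomes and translation factors. Because the pellet is only drained, this material enters the extraction, where Sarkosyl releases much of it into the supernatant labelled inner membrane.

The amount needed to matter is modest. Cytoplasmic protein outweighs inner membrane protein by very roughly five to ten times, so carrying over only 10 to 20% would supply a comparable mass. Spectral counting increases the imbalance, because soluble proteins generally yield more detectable tryptic peptides than proteins with many transmembrane helices. Outer membrane lipoproteins dissolved by the detergent will lower the share further. Loading equal amounts of digest corrects none of this.

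The outer membrane fraction has the advantage of being detergent-extracted and then washed. It is also dominated by a few very abundant proteins, such as OmpA and the porins, which resist Sarkosyl and give plenty of peptides. Insoluble aggregates or flagellin may contaminate it, but are unlikely to erase that advantage.

The correctly annotated share should therefore be considerably higher in the outer membrane fraction. As rough estimates, outer membrane proteins should supply half or more of its counts, whereas inner membrane proteins may supply only a fifth to two fifths of theirs, with cytoplasmic proteins quite possibly the largest class. That fraction can still be strongly enriched for inner membrane proteins, so localisation should be judged by enrichment relative to the other fractions. Washing the crude membranes with high salt or sodium carbonate before extraction would improve purity, at the cost of some peripheral proteins.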